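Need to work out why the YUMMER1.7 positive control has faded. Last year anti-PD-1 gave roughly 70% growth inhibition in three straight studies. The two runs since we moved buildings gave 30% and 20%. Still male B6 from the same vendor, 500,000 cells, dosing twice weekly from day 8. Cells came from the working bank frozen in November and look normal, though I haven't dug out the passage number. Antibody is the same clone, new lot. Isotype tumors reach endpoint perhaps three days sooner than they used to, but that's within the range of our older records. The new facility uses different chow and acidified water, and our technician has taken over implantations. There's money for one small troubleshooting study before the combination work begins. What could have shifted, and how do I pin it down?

My first suspect is the move, since chow, water and housing can alter gut flora and anti-PD-1 response. The November bank is a close second, followed by implantation and the antibody lot.

Do the cheap checks first:

- Find the passage number, establish whether the good studies used that bank, and test for mycoplasma.
- Compare day 8 volumes across studies and watch an implantation. Larger or deeper tumors would call for retraining and starting treatment by size.
- Check the antibody's concentration and storage history.

Then run four groups of eight, with November cells or the earliest stock from the successful period, each given isotype or new antibody at 10 mg/kg. Use one implanter and randomize at your historical starting volume. If any old antibody remains, add a fifth group using it on November cells.

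If only early cells respond, rebank from them. If old antibody rescues the response, replace the lot. If both stocks respond, implantation or starting size was probably responsible. If nothing works, the facility becomes the leading explanation, provided the antibody works elsewhere, so request the old chow and water from arrival and freeze stool for comparison.

Hold the combination work until the control recovers, or validate MC38 as a fallback.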